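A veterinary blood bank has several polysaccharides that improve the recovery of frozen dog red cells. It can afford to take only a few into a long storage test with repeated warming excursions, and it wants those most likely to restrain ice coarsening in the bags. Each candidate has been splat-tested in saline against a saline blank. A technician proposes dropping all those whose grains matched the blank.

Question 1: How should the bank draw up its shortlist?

Retest the protective candidates with red cells present before dropping any. For each, run saline, additive, washed cells, and additive plus washed cells, at the protective dose and the hematocrit used in the bags. The existing screen measures intrinsic activity and could discard a compound that inhibits recrystallization only among cells.

Question 2: What calculation should guide the choice?

Find G, the average size of the ten largest grains per field, in at least three independent replicates. Judge candidates by G(additive + cells)/G(cells), which allows for any effect of the cells themselves. A value clearly below one supports keeping the candidate. If it is also clearly below G(additive)/G(saline), the inhibition is cell-dependent and the original screen underestimated it.

Question 3: What can the revised shortlist promise?

It identifies compounds that slow coarsening in the relevant mixture under assay conditions. Better survival must still be measured in storage. Cell-dependent inhibition rests on limited evidence, so the list might not change, but any rejection will then have firmer grounds.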